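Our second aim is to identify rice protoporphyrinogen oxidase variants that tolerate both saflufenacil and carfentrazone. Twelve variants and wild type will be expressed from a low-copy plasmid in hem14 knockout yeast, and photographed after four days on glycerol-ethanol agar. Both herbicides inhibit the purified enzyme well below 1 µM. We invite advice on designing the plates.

This aim sends two unlike compounds through one assay, and it will be tempting to give them one recipe. Yet a fixed condition can flatter one candidate and handicap another. Maize that resists fungal contamination at the customary screening temperature can lose that advantage in the heat, probably because its defences weaken.

Your resistance scores could depend on plate acidity as those do on temperature. Saflufenacil inhibits yeast more at pH 3, probably because its uncharged form enters more readily, while carfentrazone, for unexplained reasons, does better at pH 6. On a single medium, a variant resisting just one could appear to resist both.

Please budget for two media, acidified after autoclaving and cooling. Start with 500 µM saflufenacil at pH 3 and 100 µM carfentrazone at pH 6, since plates can require 200–600 times the enzyme IC50. Titrate wild type in twofold steps at both pH values, and adopt for each herbicide a condition that nearly abolishes growth. Then score four biological replicates against controls matched for pH and DMSO. Should wild type survive throughout, as can happen with fomesafen, test that compound on enzyme or plants.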